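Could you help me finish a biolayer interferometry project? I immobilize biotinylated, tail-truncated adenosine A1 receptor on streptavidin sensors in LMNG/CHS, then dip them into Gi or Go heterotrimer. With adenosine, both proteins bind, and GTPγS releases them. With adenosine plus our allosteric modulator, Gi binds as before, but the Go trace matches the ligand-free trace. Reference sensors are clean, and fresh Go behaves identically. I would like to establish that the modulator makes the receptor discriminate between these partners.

The deciding experiment is to repeat this comparison with the receptor in a bilayer. A receptor in micelles can lose one partner under one ligand condition and otherwise behave normally, even with CHS. That applies on a sensor as much as in an activation assay. Your Gi traces, reference sensors and fresh Go all share the detergent, so none of them tests its contribution.

1. Establish a safe temperature. Hold aliquots at several temperatures for 30 minutes, find where half the radioligand binding survives, and run well below that value.

2. Split one preparation. Keep half in LMNG/CHS and reconstitute half into lipid nanodiscs, which tolerate the dilution involved in dipping sensors. Leave detergent out of the nanodisc buffers, and load their reference sensors with empty discs.

3. In both formats, test Gi and Go with vehicle, adenosine, modulator, and the pair. Titrate the ligands to saturation, and match receptor loading and temperature. Confirm that adenosine alone still recruits Go in the discs.

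4. Compare each reference-subtracted response with the vehicle response for that G protein in the same format, using Dunnett's test on independent replicates. Because binding does not establish activation, also run the panel by GTPγS exchange.

5. Test the truncated and full-length receptors in cells, since the tail can affect coupling. Use separate Gi and Go BRET sensors, as cAMP will not cleanly distinguish them, and include both ligands together.

6. Let the lipid result set the claim. If Go coupling reappears, its loss depends on the environment. If it remains missing in discs and cells while Gi responds, you have support for selectivity directed by the modulator.

Direct evidence for this detergent effect is limited and its mechanism is unproven, so your interpretation may yet hold. Any report written before these checks should name LMNG/CHS and say that the missing Go signal may reflect the absent bilayer and awaits testing in lipid.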